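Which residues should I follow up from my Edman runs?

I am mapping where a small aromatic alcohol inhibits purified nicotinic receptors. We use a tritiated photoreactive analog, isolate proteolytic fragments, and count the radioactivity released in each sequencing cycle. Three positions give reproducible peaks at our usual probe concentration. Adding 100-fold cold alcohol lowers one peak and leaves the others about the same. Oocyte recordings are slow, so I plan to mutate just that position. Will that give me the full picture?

Best answer: It may not. The drop makes that position a stronger candidate, but the other two remain unresolved. A weak competitor can fail to displace a tighter probe even at 100-fold excess, or can sit beside it. That holds however you detect the adduct.

Run a probe series spanning its active range, and normalize counts to specific activity and the amount of residue sequenced. Look for labeling that appears early and plateaus. Steady linear growth puts a site at the bottom, however large its peak. Then repeat the cold competition in replicate at the lowest countable probe level. Anything you did not sequence is untested.

Start with protected sites that label early, unless their domain is dispensable for inhibition. Add unprotected, early-labeling sites when structural or functional evidence points there too. Dock both ligands in the state the alcohol favors, since its pocket could be one or two helical turns away. Mutate the lining and record agonist responses as well as inhibition.

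How often competition misses real sites is unknown, so see whether your rule keeps independently mapped ones.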